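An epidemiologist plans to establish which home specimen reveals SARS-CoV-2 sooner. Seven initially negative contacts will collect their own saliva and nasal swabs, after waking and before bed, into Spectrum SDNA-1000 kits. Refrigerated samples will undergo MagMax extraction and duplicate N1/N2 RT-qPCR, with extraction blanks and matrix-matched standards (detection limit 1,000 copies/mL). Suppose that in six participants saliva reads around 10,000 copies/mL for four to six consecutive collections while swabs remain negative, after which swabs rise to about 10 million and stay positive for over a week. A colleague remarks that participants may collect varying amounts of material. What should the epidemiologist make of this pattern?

Self-collection does vary, and a poor swab could miss a low viral load on any one occasion. To explain this pattern, however, six people would each have to swab badly four to six times running, just as their infections began, and then swab well for over a week. Uneven technique should produce scattered dips and misses, and is far too small to account for a sustained rise of at least 10,000-fold. Saliva, meanwhile, repeatedly reads ten times the detection limit. At two collections a day, the epidemiologist should conclude that, with this sensitive assay, saliva revealed infection about two to three days before nasal swabs in six of seven participants.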